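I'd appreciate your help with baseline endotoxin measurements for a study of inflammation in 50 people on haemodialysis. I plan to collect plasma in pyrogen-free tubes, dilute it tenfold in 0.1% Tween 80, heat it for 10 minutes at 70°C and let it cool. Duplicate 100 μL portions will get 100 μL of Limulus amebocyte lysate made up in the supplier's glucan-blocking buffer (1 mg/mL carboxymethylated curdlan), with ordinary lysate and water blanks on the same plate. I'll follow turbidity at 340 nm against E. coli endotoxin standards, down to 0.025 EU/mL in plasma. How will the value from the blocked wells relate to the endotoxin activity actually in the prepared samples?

I start with the two routes to turbidity in this lysate: endotoxin activates factor C, while β-glucan activates factor G. Haemodialysis patients can have raised plasma glucan, which survives heating at 70°C, so ordinary lysate may overstate their endotoxin. A large excess of carboxymethylated curdlan suppresses the factor G route.

Could the blocker also hide real endotoxin? To do so, it would have to inhibit factor C or the shared clotting steps, or sequester endotoxin. Its action is selective for factor G, and this is the supplier's intended formulation, so I see no reason to expect substantial suppression. A small buffer effect on reaction speed would be covered by running the standards in blocked lysate too.

I also consider inhibition by plasma, but tenfold dilution and heating are there to remove most of it. Standards in the same Tween diluent and a low endotoxin spike into prepared plasma would confirm recovery. Your plasma limit corresponds to 0.0025 EU/mL after dilution, so the curve must reach that level.

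I expect the blocked value to be a fair estimate of the endotoxin activity in the prepared samples, in E. coli standard equivalents, multiplied by ten to express it per mL of plasma. Where ordinary lysate reads higher, the excess is most likely glucan. If blocked wells show nothing, I would report less than 0.025 EU/mL in plasma, even when the unblocked wells are positive.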